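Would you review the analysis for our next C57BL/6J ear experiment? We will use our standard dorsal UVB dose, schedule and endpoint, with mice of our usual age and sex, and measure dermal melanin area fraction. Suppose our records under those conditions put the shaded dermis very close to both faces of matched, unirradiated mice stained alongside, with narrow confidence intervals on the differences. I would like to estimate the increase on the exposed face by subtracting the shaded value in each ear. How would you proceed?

I would use the subtraction you propose. It goes wrong when irradiation moves the reference, as happens in young female C57BL/6J mice given broadband UVB at 60 mJ/cm² daily for 28 days. There, dermal melanin on the shaded face falls beneath the unirradiated level, and the gap between faces makes the increase look larger than it is.

Your records answer that concern directly. They compare the right layer with unirradiated animals, stained together, at your own dose and endpoint. The narrow intervals show close agreement, which is much stronger than merely failing to detect a difference in noisy data. Because the shaded value also matches the unirradiated dorsal face, it is a fair stand-in for what the exposed dermis would have contained without UVB.

Keep the conditions as planned and outline the dermis separately from the epidermis. Calculate exposed minus shaded area fraction for each ear, with the mouse as the unit of analysis. Report the mean and its confidence interval as the increase in the exposed dermis, citing your records in support of the reference.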